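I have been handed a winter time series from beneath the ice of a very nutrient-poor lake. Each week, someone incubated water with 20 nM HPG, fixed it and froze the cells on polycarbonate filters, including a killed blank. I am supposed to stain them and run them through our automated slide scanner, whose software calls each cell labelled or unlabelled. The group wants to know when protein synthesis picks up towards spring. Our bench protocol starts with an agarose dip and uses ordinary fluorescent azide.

Barely active cells carry so little label that their detection depends on background and on how efficiently dye attaches. A scanner faces that limit just as a manual microscope does. With our protocol, I could mistake cells becoming brighter in spring for cells waking up.

So I will skip the initial dip, which would about double the background, and embed afterwards only if someone wants CARD-FISH. I also need picolyl azide, as our usual reagent might find only half as many active cells. Adding more copper is unlikely to rescue it.

Each bare wedge gets 30 dark minutes in fresh click mixture with 5–10 µM picolyl dye, three water washes and drying. Then I will let it dry face down on 3% gelatine-coated glass and lift off the membrane. That should leave the scanner with about a third of the background.

Auto-exposure must be off. I will start near two seconds, check saturation, require DAPI overlap and keep blank positives below 2%, scoring at least 800 cells per replicate.

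The supporting evidence is sparse and marine, so I will first check contrast and transfer losses on spare lake wedges.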